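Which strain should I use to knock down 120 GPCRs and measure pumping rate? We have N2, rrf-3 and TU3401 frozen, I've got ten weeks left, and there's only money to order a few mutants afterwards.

I'd use rrf-3. Many GPCRs act in neurons, where feeding RNAi works poorly in N2, and rrf-3 improves your odds while retaining knockdown elsewhere. TU3401 is better if your list is almost entirely neuronal, but its RNAi is weak in other tissues. Check your genes in CeNGEN before committing.

1. In weeks 1 and 2, thaw both strains and pilot the assay with empty vector and a positive control such as eat-2. Keep them at 20°C or below, since rrf-3 loses fertility when warm.
2. In weeks 3 to 5, screen in batches with vector each day. Feed L4s and score about 10 progeny per clone as day 1 adults, blind and on food. Use 30 second videos played slowly, because 250 pumps a minute is hard to count live.
3. In weeks 6 and 7, sequence the best clones and retest them three times with 20 worms, adding TU3401 for neuronal candidates. Order mutants at the start of this stage to allow for shipping.
4. In weeks 8 to 10, test the mutants against N2.

Pumping on food is already near its ceiling, so add an off-food count if you expect increases. Treat negatives as inconclusive, because pharyngeal muscle and some neurons respond poorly even in sensitized strains.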